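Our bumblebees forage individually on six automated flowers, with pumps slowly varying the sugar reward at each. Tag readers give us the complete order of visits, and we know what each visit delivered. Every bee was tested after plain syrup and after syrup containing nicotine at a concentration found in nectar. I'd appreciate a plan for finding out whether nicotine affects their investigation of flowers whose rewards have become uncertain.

Visit sequences arise from reward learning, curiosity and habits accumulated over many landings. Habit favours recent flowers while curiosity favours neglected ones, so controlling for just the last landing can let weakened habit hide weakened curiosity.

Track habit from zero each session, moving every flower's H by α(1[visited] − H) per landing. Make visit probability proportional to exp[β(μ + φU + ρH)], with μ from a Kalman filter. A reasonable, though unsettled, U is the number of different flowers visited since leaving this one; compare Kalman uncertainty by cross-validation. Let nicotine shift both habit parameters, ρ and α, alongside β and φ hierarchically, then read exploration from φ.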